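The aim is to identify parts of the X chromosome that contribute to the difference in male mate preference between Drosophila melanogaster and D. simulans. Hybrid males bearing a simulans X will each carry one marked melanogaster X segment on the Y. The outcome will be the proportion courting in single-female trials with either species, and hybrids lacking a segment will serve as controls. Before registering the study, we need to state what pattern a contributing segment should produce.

We expect courtship of melanogaster females to remain near zero even in a shifted line, so the two pure species alone may reveal no distinctive pattern. We also expect carriers to average under half the control frequency with simulans females. A deficit against controls will therefore not count as altered preference.

Targets will be fixed by a same-day pilot of controls and several carrier lines with melanogaster LHM, simulans and LHM × simulans Lhr F1 females. LHM will be retained if appreciably courted. If neither LHM nor F1 females are courted, the pilot will be extended. Rejection of LHM with some F1 courtship will select F1 and simulans targets, provided that males with the whole melanogaster X favor F1 and controls favor simulans.

Under that design, an occasional line may court F1 females more often than simulans females. The primary analysis will compare those proportions within each line by Fisher's exact test with Holm correction. Significant reversals will be reported as properties of lines, and assigned to regions only after independent, overlapping segments confirm them.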